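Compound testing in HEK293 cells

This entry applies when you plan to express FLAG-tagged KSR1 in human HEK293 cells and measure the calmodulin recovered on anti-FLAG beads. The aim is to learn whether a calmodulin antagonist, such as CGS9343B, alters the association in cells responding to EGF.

1. Prepare starved vehicle and drug cultures, each with and without EGF. In KSR1-overexpressing mouse fibroblasts, CGS9343B prevents EGF from eliminating the complex but leaves resting binding unchanged, so stimulated samples alone suggest a false gain. Check for this in HEK293 cells.
2. Use 1 mM calcium during lysis and washing, because chelation abolishes binding.
3. Divide calmodulin by captured KSR1 to correct for recovery, and scale resting vehicle to 1.
4. Subtract each treatment's resting value from its stimulated value to isolate the EGF response. Record protection when vehicle falls and drug holds steady.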